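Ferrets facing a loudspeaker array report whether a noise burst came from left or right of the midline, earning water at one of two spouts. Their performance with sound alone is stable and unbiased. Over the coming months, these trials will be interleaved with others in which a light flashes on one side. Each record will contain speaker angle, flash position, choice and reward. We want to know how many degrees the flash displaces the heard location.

Each choice comes from comparing a noisy percept with a criterion. A sound at angle x in context c is heard at x − P_c, with Gaussian noise of standard deviation S_c. With shared criterion D, lapse rate λ and cumulative normal Φ, this gives

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Suppose rewards switch sides at angle b. With balanced stimuli, the most profitable criterion is b − P_c. At b = 0, learning therefore cancels the displacement. Paying midline sounds randomly, always or never leaves that incentive on the other speakers. Setting b = P_c removes it.

To find P_c, fix it at zero for sound alone, which identifies D, and fit all contexts jointly. Use priors from earlier sessions or other ferrets, wide enough for daily variation, since flat priors make boundaries swing. Begin at the prior means and, once every condition has occurred, update trial by trial. Pay rightward choices above the posterior mean of P_c and leftward choices below, never adding D.

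Estimation must outpace the ferret's learning of separate criteria. Direct support is limited, so test this with simulated learners.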